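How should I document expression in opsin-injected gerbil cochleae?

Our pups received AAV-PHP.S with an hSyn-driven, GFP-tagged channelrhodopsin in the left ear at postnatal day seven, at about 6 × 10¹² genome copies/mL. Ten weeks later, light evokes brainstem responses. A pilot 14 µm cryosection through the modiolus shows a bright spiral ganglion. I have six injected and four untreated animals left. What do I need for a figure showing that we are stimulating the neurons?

You need to find out whether inner hair cells (IHCs) carry the opsin too. Under these conditions, expect most to be labelled, even though they lack synapsin. High local dose may be why hSyn fails to exclude them. Your pilot cannot settle this, because it cuts across the IHC row and samples only a few cells per turn. The crucial change is step 2.

1. Fix both cochleae for one hour in 3.7% formaldehyde, then give them seven days in 0.12 M EDTA.
2. Section at 220 µm, perpendicular to the modiolus, on a vibratome (0.02 mm/s, 0.6 mm amplitude). Choose one slice per turn containing the IHC row and its neurons.
3. Block for two hours in 16% goat serum with 0.6% Triton.
4. Add chicken anti-GFP (1:500), guinea pig anti-parvalbumin (1:200, for neurons) and rabbit anti-calretinin (1:500, for IHCs) for 72 hours at 4°C. Some neurons also stain for calretinin, so check position.
5. Incubate in secondaries for 48 hours, then clear and mount, for example in FOCM.
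6. Take 30 µm confocal stacks at 40×, stepping 1 µm for neurons and 3 µm for IHCs.
7. Count total and positive neurons per ganglion volume and IHCs per 100 µm. A positive IHC exceeds mean non-neural background by more than two standard deviations.
8. For each cell type, use these densities to calculate survival (total/untreated), transduction (positive/total) and yield (positive/untreated). Injection can cost over half the neurons, which transduction alone would hide.

If IHCs are positive, compare optical thresholds, amplitudes and latencies with those of injected ears whose IHCs were ablated with kanamycin. Similar thresholds and amplitudes point to neurons as the main source, although latencies may be longer with labelled IHCs.

These expectations rest on few animals, so rely on your counts. Outer hair cells and glia would need extra markers.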